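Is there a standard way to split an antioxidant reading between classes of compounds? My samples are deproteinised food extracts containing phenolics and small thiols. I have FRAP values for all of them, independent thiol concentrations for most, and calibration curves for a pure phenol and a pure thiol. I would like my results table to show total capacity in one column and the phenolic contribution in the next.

Best answer: The natural first move is to look up the thiol's response on its own curve and subtract it. That leaves the largest error untouched. A thiol that gives hardly any FRAP colour alone can about double a phenol's reading at only twofold molar excess, and some combinations come close to five times the expected sum. Deducting another electron or two per thiol for phenol regeneration tends to leave some excess behind. It is a bias of the assay, and it hits phenol-poor samples hardest.

Start by seeing how large it is for you. Prepare your standards singly and in mixtures at several ratios, with each compound at the same final concentration in both. Express the deviation as 100 × (mixture − sum)/sum.

Fill your total column using CUPRAC. Each tube takes 1 mL of 10 mM copper(II) chloride, 1 mL of 7.5 mM ethanolic neocuproine, 1 mL of 1 M ammonium acetate and 2 mL of diluted extract. Measure at 450 nm half an hour later. You can expect additivity within around 5%, whereas ABTS can be off by as much as a third in either direction.

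Fill the phenolic column by tying up the thiols with mercury(II) acetate before any assay reagent goes in. Allow about 5 moles per mole of thiol in CUPRAC, which keeps your columns comparable, or 2.5 if you need FRAP values. The salt is highly toxic, and all these tubes become hazardous waste.

For samples without a thiol value, increase the dose stepwise and work where the response is flat and the liquid is clear. In FRAP, both underdosing below one equivalent and haze above 2.5 give falsely high numbers.

Finish with two controls. Mercury must leave the reagent blank where it was, and it must bring a standard mixture to within about 10% of the phenol-only value. Try a thiol-spiked extract too, because these guidelines derive from only a few pure compounds.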